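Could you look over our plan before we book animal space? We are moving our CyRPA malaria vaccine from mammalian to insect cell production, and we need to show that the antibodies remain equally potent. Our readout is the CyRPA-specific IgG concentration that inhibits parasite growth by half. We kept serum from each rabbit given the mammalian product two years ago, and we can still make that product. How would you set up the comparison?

Most people would immunize with the insect product alone and thaw the old sera for a side-by-side assay. That handles measurement drift, but leaves production system confounded with cohort. Even with an unchanged vaccine, potency per microgram can move two- to threefold between batches of rabbits, enough to fail a good product or pass a worse one. Support for that figure is narrow, and the cause is unknown, so don't count on matching breed and schedule.

1. Make more mammalian product, because this matters most. Randomly allocate one delivery of rabbits to both products and negative controls. Repeat the original mammalian regimen, using one facility, one period and equal intervals between last dose and bleed.

2. Fix your equivalence margin beforehand. Estimate s, the between-rabbit standard deviation of log EC50, and pick n per group so that the confidence half-width, t × s × √(2/n), is well under the log margin. Here t is Student's critical value.

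3. Run all ELISAs together on the same tag-free CyRPA. Regress against affinity-purified specific IgG to turn units into mass.

4. Titrate purified IgG from each new rabbit, spreading groups evenly over plates. Add the old samples individually as a bridging group, never pooled with the fresh comparator.

5. Obtain specific IgG per well by multiplying total IgG by that rabbit's specific fraction. Interpolate each EC50 from a four-parameter logistic fit on log concentration. Record lower bounds for rabbits that never approach 50% inhibition.

6. Give the concurrent groups' geometric mean EC50 ratio with its confidence interval. Equivalence requires that interval to fit inside your margin, and a nonsignificant test is insufficient.

Finally, see whether your own cohorts shifted. Old sera that no longer match their records point to drift or freezer damage. If they match but disagree with the fresh mammalian group, suspect cohort or vaccine lot.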